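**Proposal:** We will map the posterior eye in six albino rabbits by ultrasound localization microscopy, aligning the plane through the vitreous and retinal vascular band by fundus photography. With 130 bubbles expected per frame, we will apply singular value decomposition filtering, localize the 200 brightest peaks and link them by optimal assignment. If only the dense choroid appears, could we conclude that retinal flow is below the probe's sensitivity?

**Review:** Most readers would ask whether the plane misses the retinal vessels, but your alignment covers that. My concern is that candidates are eliminated on one property before being assessed. Real cases lacking that property then vanish together. Similarly, scoring a gel only at a protein's expected size can miss RNA binding by a minor form that runs slowly for unknown reasons.

Your property is brightness. Choroid, clutter and noise would probably displace retinal bubbles, and you would fault the probe for signals that it had recorded.

Allowing 200 for 130 bubbles can still erase the layer. Please reprocess without the cap, otherwise identically, before concluding anything. Coherent vessels above the vitreous background would establish a processing artifact. Since that map will contain false localizations, quantify only after adding registration, subtraction of the vitreous intensity's standard deviation and directional separation ahead of localization, with no cap that frames regularly fill.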